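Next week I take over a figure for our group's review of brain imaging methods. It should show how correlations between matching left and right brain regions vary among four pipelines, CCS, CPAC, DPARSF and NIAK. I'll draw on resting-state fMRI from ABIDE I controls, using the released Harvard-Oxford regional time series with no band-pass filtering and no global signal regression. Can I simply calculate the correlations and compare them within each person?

I remember that ABIDE I has a trap in its "filtered" regional series without global signal regression. NIAK's aren't band-passed, while the other three pipelines' are, so comparing them mixes software with filtering.

My figure uses unfiltered series from all four, which means the filtering already matches, however that fault arose. I'll correlate each left region with its right partner, apply Fisher's z transformation, average per person and plot the paired differences between pipelines. If NIAK comes out weaker, a skipped filter can't explain it. I'm going ahead with these files.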